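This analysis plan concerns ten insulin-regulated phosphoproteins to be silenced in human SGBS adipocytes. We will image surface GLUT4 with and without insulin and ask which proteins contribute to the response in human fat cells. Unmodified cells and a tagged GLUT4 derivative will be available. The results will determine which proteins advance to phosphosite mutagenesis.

The primary outcome will be endogenous surface GLUT4 in unmodified cells, relative to non-targeting siRNA. We will stain live with LM052, which outperforms LM048 in SGBS. Total GLUT4 will be measured for each knockdown, and a trafficking interpretation will require a change in surface/total.

Tagged GLUT4 will be secondary. In a mouse 3T3-L1 line, a reporter largely misses knockdown effects despite modest expression, native-like fractionation and preserved Akt inhibitor sensitivity. Human adipocytes may or may not behave that way, so we will test ours directly.

Both lines will share plates and receive non-targeting, RAB10 or TRARG1 siRNA, with and without 100 nM insulin, in three repeats. Differing surface transferrin receptor responses will trigger transfection troubleshooting before analysis. The reporter will qualify provisionally only if endogenous surface/total declines and the tagged ratio declines as much. Otherwise its negatives will be disregarded.

No priority protein will be eliminated on reporter data alone. Those that reproducibly change endogenous surface/total will advance to mutagenesis.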